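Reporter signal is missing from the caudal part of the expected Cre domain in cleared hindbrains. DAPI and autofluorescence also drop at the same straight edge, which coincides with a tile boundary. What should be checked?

This is almost certainly an acquisition or stitching problem, because Cre cannot affect DAPI or autofluorescence, and biology does not follow tile edges. Start by opening the raw tiles on either side of the edge with identical display settings, and compare the same structures in their overlap.

If the raw tiles match, the fault is in stitching or fusion. Look for a missing or misplaced tile, an incomplete file transfer, or per-tile intensity normalization. Restitch from the stage coordinates, aligning on DAPI or autofluorescence and applying that alignment to every channel. You should not need to reimage.

If the caudal tiles are already dim or blank, compare their metadata for z range, focus offset, exposure, laser power and illumination side. The hindbrain is curved, so a z range set rostrally can easily miss the caudal tissue. Check the log for an interrupted run as well. Reacquire with uniform settings, z limits that cover the whole sample and 10 to 20% overlap.

If the settings match, check the light path. On a light sheet, the holder or glue may shadow those tiles, or one illumination arm may be misaligned. On either a light sheet or a confocal, look for bubbles or a falling immersion level during the run. Remount, top up with matched medium and let the sample equilibrate. A brightness falloff that repeats in every tile instead calls for flat-field correction.

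The quickest decisive test at the microscope is to take a single stack centered on the edge. If the signal is continuous, the tissue is fine. If the drop stays at the same anatomical position after shifting the grid and rotating the sample, consider bleaching from an earlier scan, which can leave straight edges, or uneven clearing, which usually fades gradually. Sectioning a spare hindbrain is the fallback.

Avoid brightening the dim tiles to match for quantification, and score the caudal Cre boundary only once DAPI is continuous across that region.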